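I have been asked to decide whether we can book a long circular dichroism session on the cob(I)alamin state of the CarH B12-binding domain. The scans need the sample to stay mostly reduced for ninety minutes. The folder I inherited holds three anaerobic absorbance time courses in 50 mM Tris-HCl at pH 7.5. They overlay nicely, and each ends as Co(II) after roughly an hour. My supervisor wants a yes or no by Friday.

I cannot say no yet, because that hour belongs to CarH in Tris. Its Co(I) becomes Co(II) more slowly in phosphate, and replicates sharing one buffer cannot reveal this. I will exchange the protein thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Then I will follow 388 nm beside a Tris sample, matching pH, ionic strength, temperature, degassing and illumination. No conversion factor is established, so I must measure the gain. If enough Co(I) survives ninety minutes, I will book the session and run it in phosphate.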